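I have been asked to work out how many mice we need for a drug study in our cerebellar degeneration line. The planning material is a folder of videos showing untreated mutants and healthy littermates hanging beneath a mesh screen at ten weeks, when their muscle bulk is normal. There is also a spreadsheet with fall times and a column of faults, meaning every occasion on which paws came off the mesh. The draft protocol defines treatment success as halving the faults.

Before calculating anything, I need to know which way recovery would move that column. Capable mice roam and sometimes swing by their forepaws, probably because they can spare the support. Strong but ataxic mice keep their hindpaws anchored and stop briefly. A drug that worked could therefore increase these "faults", and I would be sizing a study to detect deterioration.

I will have the footage rescored blind. Hindpaw releases with the forepaws holding get their own column, with higher provisionally meaning better. Missed grasps and grip loss ending directly in a fall stay as errors. I also want the number and total length of pauses, with higher meaning worse. Pauses often last under three seconds, so I will try a one-second minimum and settle it on coded clips. Unequal hang times will require rates.

Fall times near the cutoff would leave little room for improvement. Still, the support for reading releases favourably is narrow, so I will check them against beam performance within each genotype. Only then will I choose the endpoint and use its variability to calculate group sizes.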